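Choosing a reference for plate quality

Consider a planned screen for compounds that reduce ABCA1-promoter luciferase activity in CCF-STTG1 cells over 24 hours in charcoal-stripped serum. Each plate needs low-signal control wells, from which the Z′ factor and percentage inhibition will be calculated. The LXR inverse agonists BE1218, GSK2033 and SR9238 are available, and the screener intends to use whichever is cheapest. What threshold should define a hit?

A threshold has meaning only if the low control lies below vehicle. These three compounds have a common scaffold and published class, but they are not interchangeable. GSK2033 and SR9238 suppress this reporter under the stated conditions, whereas BE1218 partially activates it.

Percentage inhibition is 100 × (vehicle − sample)/(vehicle − low control). With BE1218 as the control, the denominator is negative, so activators score as inhibitors and real suppressors are discarded. The Z′ factor will not expose the mistake, because it uses the absolute difference between control means.

Before screening, titrate the candidates in the screening cells and medium. Express each as 100 × (candidate − vehicle)/(T0901317 maximum − vehicle), and retain those with a negative plateau. SRC1 recruitment to LXRβ is useful supporting evidence, but the cellular sign decides. Confirm at the working dose that the cells remain viable and, if hits are meant to lower the native gene, that ABCA1 mRNA falls.

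Use GSK2033 or SR9238, so verified, as the low control, and then set a conventional cutoff such as three standard deviations below the vehicle mean.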